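Why can a correctly performed preparation give the wrong mixture? Consider isolating mitochondria from parkin-deficient flies to measure a damage signal. Most of the excess signal disappears, probably because the misshapen organelles carrying it don't sediment with the healthy ones and are thrown out.

Or consider purifying short single-stranded DNA on beads. Binding depends steeply on length, so in roughly 40% isopropanol the smallest strands mostly go down the drain. In both procedures, the chance of being kept depends on what a thing is.

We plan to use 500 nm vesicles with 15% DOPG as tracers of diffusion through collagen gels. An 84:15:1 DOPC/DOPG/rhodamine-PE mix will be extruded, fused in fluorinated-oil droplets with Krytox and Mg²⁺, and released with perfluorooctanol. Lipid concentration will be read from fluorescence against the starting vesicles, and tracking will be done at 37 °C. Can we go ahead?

The plan assumes that everything crosses a recovery step in proportion, whereas unequal losses leave a product rich in the best survivor. DOPC and dye go the way of the damaged mitochondria and short strands, possibly into the oil. Our tracers would be more negative than intended, and their mobility would be assigned to the wrong composition. Fluorescence would also underestimate DOPG about threefold.

Droplet fusion and release keep DOPC and dye only about a third as well as DOPG, turning 15% into 33–40%. With DNA we could adjust the solvent, but here we adjust the input before proceeding.

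1. Measure a pilot and its starting mix by LC-MS with internal standards.
2. Calculate each lipid's final-to-initial ratio, relative to DOPG's.
3. Divide target fractions by these retentions and scale to 100%. Expect roughly 5.5% DOPG.
4. Prepare 4%, 6% and 9% DOPG, because this correction is only an extrapolation.
5. Remeasure the finished composition by LC-MS, and compare zeta potential with extruded standards in the same buffer.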